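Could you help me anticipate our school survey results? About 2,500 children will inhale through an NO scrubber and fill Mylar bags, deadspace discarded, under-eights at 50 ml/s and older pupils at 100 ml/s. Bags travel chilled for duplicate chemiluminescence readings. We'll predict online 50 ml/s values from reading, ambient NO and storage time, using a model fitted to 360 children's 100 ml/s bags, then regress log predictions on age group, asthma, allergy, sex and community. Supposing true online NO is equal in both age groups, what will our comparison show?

I start with what the bag reading depends on. The airway wall releases NO at a fairly steady rate, so air that passes more slowly collects more of it. Halving the flow from 100 to 50 ml/s should raise the concentration by roughly 1.6 to 1.9 times, somewhat less than double because the alveolar contribution changes little.

Now I follow that through the model. It was fitted to 100 ml/s bags, so it learns to scale readings up to their online 50 ml/s equivalents. That suits the older pupils. The under-eights already exhaled at 50 ml/s, yet they get the same uplift. If both groups truly have 10 ppb, an older child's bag might read about 6 and be converted to 10, while a younger child's reads about 10 and becomes 17. The regression cannot separate this from age, because age group determines flow.

Could storage or ambient NO offset it? I doubt it. With scrubbed air, discarded deadspace and chilled bags, I would expect residual errors of a ppb or two, largely shared by both groups and already modelled.

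So I expect your comparison to show spuriously higher NO in the under-eights, by roughly 60 to 90%, or about 0.5 to 0.6 in natural log units, and somewhat less if the model has a sizeable positive intercept. It will almost certainly be significant. I would fit a separate calibration using paired 50 ml/s bags and online measurements in young children, or collect everyone's bags at 50 ml/s.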